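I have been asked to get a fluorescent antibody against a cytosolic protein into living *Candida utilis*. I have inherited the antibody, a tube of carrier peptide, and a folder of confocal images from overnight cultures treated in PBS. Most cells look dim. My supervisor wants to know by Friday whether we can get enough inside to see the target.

It would be a mistake to report that antibodies are too big for the wall and order lytic enzyme. Xfect gets β-galactosidase, about three times an IgG's mass, into this yeast about equally with or without a wall. I would probably just make delicate cells.

The PBS is my first suspect, followed by the old cultures. Fixing both is worth two- to threefold for the enzyme, although I cannot assume that for an antibody or another strain. I will keep PBS and mid-log samples alongside to check.

I will regrow cells in YPD, collect them before OD600 reaches 1, and wash them into 10 mM MES, pH 6.0, with no salt, at 4 × 10⁷ per mL. Meanwhile, 4–5 µg of antibody can sit with Xfect for half an hour at room temperature. The cells get an hour with that at 30°C, a PBS wash, five minutes in 1% trypsin in PBS at 37°C, and another wash.

I also need an antibody-only control. Even a bright interior could mean trapped endosomal cargo, so I must confirm target binding.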